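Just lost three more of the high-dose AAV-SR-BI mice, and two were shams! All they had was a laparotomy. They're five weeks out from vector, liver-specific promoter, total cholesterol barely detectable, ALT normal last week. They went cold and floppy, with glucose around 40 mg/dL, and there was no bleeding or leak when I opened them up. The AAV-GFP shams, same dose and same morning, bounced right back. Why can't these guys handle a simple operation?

This looks like adrenal crisis. Mouse adrenals rely on HDL cholesterol to make corticosterone, and hepatic SR-BI overexpression has removed that supply for weeks, so their stores were probably nearly empty before surgery. They can manage at rest, but without an adequate stress surge, even a laparotomy can cause hypoglycemia and collapse. Poor hepatic glucose output is a distant second, and the normal ALT and healthy GFP shams argue against vector toxicity.

Pause surgery and tell your vet. In a few mice per vector, measure corticosterone before and 60 minutes after cosyntropin, plus baseline ACTH, bleeding within two minutes of handling. A clearly weaker response than in GFP mice, with high ACTH, would confirm it. If you kept the carcasses, look for lipid depletion in frozen adrenal sections with Oil Red O. If adrenal function is normal, check liver glycogen and insulin.

Next time, skip any fasting and give the SR-BI mice hydrocortisone, starting around 10 mg/kg subcutaneously before incision and repeating every 8 to 12 hours for a day or two. Provide warmth and wet food, and check glucose every couple of hours initially. For a crash, give steroid, warm saline and 0.2 mL of 10% dextrose intraperitoneally.

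Even lower steroid doses can worsen sepsis survival in mice with normal adrenals, so treating everyone could close the gap by harming the GFP mice. Sepsis experiments need steroid and vehicle arms for each vector, with rescue judged against that vector's own vehicle arm. Agree on early humane endpoints first. If you want low HDL without this confounder, try three- to tenfold less vector and confirm that the ACTH response is preserved.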